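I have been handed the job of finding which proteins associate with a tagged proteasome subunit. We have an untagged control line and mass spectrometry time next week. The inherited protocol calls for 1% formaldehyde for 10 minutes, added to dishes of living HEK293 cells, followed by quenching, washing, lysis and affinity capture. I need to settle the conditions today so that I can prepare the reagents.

That concentration makes me pause, because I know what it can do to purified complexes in buffer. There, 1% formaldehyde can cause aggregation and break down ordered assemblies within 10 minutes. For isolated proteasomes, I would start with 1 mM BS³, or at most 20 minutes in 0.1% formaldehyde, and compare scattering with an untreated sample.

But my proteasomes will still be inside cells when they meet the reagent, and it will be quenched and washed away before lysis. This is ordinary cell fixation, where crowding probably restrains the proteins. The limits for purified solutions do not apply, and cutting the dose tenfold could lose the weak partners I am trying to catch.

I will keep 1% for 10 minutes and follow the quench and washes as written. I will process tagged and untagged dishes together in replicate, confirm recovery of the bait by western blot, and rank candidate partners by their enrichment over the untagged control.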